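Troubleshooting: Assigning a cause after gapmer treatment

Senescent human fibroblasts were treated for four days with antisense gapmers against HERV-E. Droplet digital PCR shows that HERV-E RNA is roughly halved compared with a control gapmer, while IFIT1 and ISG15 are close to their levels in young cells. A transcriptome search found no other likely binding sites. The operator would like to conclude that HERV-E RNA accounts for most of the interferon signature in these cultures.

An exact count of HERV-E leaves open what else the cells lost. Double-stranded RNA from endogenous retroviruses stimulates interferon and NF-κB signaling, which may keep other families transcribed. Four days allows time for those families to subside, even though no gapmer pairs with them. Support for this is sparse and comes from shRNA work, with feedback still hypothetical, so test it as follows.

1. List roughly five additional families that your senescent fibroblasts express. Choose by expression, and deliberately include some unrelated in sequence to the gapmers.
2. Group each family's aligned copies into clusters and design assays where each cluster varies least. Reject any assay that detects HERV-E.
3. Count these families and HERV-E in the same run. Use replicate cultures for each individual gapmer, in young and senescent cells, and include reactions lacking reverse transcriptase.
4. Divide each family's concentration by the reference-gene concentration. Divide that ratio by the matching control-gapmer ratio to obtain the remaining fraction, the digital equivalent of 2^(−ΔΔCt).
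5. Calculate confidence intervals across cultures. An interval that still includes an important decrease leaves that family unresolved.
6. Match the conclusion to the counts. When other families drop, ascribe the weaker signature to a reduction in several families after HERV-E targeting. HERV-E could be the trigger and still be a small source. When they are stable, state that knockdown was specific among the families assayed.
7. Check for duplex involvement by pulling down double-stranded RNA and measuring each lowered family relative to input. Reverse-transcribe the strands separately, since antisense RNA can outnumber sense RNA.

For a plausible but unvalidated mechanistic check, see whether blocking interferon or NF-κB lowers the same families in control cultures, and whether restoring signaling raises them after knockdown. Concordant gapmers make accidental cleavage less likely, but they cannot rule out a loop that each would set off.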